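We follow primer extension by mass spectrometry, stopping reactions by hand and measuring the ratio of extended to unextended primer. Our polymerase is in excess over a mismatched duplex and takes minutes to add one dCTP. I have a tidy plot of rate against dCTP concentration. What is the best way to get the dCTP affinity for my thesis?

You need a binding signal, because your spectra only count product. A tidy rate curve can reach half-maximum at several times the net Kd, conceivably through a second dCTP that hastens chemistry. That explanation is tentative, so check your system.

Put a nonperturbing fluorophore on the fingers domain, add excess dideoxy-blocked duplex, and titrate dCTP from well under your midpoint. Fit Kd after dilution and inner-filter corrections. Then reconcile it with your product curves in a global fit that includes stopped-flow traces on unblocked primer. If you have only spectra, write Km.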